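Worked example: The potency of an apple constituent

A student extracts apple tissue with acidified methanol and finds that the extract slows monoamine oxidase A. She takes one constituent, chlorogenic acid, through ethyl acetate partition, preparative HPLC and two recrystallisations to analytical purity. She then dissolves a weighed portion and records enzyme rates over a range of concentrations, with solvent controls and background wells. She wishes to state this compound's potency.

Attribution needs care when the material assayed is a clarified extract. Acidified-methanol extracts of apple flesh hold considerable thaumatin-like protein, seen near 33 kDa on Coomassie-stained gels. Because that protein fraction also inhibits monoamine oxidase A, such extracts should be checked and fractionated first.

Here the material is an analytically pure crystalline compound, and purification has left the protein behind. The standard treatment therefore applies. Calculate percentage inhibition as 100 × (1 − sample rate ÷ control rate), using background-corrected rates. Fit this against log concentration and report the molar IC50, or a lower bound if inhibition never reaches half.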